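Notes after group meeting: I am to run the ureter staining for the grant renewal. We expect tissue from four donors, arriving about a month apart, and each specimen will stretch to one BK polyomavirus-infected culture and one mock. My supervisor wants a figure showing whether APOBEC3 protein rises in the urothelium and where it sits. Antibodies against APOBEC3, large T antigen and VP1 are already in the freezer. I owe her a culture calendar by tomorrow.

Most people would fix as soon as the viral antigens ought to be visible, assuming that the host response keeps pace. That could waste a donor. Both antigens may be extensive at day 14 while APOBEC3 is confined to the odd extrusion site. It becomes widespread only once lysis and shedding are under way.

My calendar will therefore say day 21 for the first pair. Losing some cells from the surface is acceptable, since many infected cells persist and the places where they exit are exactly what I need to photograph.

I will step through each block, looking for inclusion-bearing or fading nuclei and VP1-positive cells on their way out. On co-labelled sections, I will make separate counts for infected cells, unlabelled cells touching them and cells further off, using the mock as baseline. I expect the touching cells to dominate, though I can only call them antigen-negative.

Support for the exact day is slim, so each donor will guide the next. Antigen without extrusion or APOBEC3 means going longer, if the mocks tolerate it. A stripped lining means stopping sooner.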